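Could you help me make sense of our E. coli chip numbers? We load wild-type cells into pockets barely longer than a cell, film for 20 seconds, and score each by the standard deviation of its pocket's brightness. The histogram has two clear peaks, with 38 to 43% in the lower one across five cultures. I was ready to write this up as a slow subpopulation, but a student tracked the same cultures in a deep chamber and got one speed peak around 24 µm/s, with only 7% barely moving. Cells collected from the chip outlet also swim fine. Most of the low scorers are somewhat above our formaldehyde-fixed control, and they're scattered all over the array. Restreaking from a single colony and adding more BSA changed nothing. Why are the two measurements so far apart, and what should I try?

Most likely the pockets are creating the lower peak. A tightly trapped swimmer can alternate between vigorous motion and long slow spells, possibly because walls hinder flagellar bundling. A 20-second movie catches a similar share in slow spells every time, so replicates agree. The chamber and outlet results both fit this, so I wouldn't report a slow subpopulation.

The quickest test is to film the same pockets for five to ten minutes and plot each cell's brightness SD in a sliding 5-second window, divided by an empty pocket's. Cells visiting both levels show temporary states. Set a threshold between the levels, and report time spent slow separately from the fraction of cells that stay slow, say in over 90% of windows. If that fraction keeps falling with longer recordings, it is an upper bound.

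Cells can also stay wedged, so flush out and reload them or, better, follow identified low scorers as they leave. Normal speed on release would settle it. Check the raw movies for differences in cell length and orientation too, since longer cells wedge more easily.

Adhesion is the next candidate, though extra BSA doing nothing makes it less likely. Cells that stay attached under gentle flow would point to it, and PLL-PEG on plasma-treated surfaces is worth trying then. Also check that the tracking didn't discard stationary cells, which would make 7% an underestimate.

For the write-up, use the chamber speeds. If you need to follow individuals, try wells several cell lengths across and track position. A lower peak that shrinks in larger wells would confirm the confinement effect.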